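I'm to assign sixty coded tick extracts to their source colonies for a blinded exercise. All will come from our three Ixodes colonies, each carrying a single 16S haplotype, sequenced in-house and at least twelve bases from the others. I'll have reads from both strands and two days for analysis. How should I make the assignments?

This is identification by nearest reference, so I should ask where the labels come from. Such matching misleads when an entry carries someone's mistaken name, especially if the true source is unrepresented. That is how I. acuminatus can be called I. ricinus through a perfect 16S match to the mitogenome JN248424.2, and why public records need checking against independently identified specimens.

Here, though, no outside name enters. The references come from the very colonies that I'm assigning to, every possible source is included, and their sequences are distinct. I'll trim the reads, form each consensus, search it against our three haplotypes, and record the top hit as its colony.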